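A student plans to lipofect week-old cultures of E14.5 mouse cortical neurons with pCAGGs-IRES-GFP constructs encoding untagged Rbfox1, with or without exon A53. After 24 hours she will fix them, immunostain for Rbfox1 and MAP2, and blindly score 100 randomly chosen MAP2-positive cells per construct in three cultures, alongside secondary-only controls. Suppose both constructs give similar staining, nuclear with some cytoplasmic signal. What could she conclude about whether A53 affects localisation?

Let's start with what lights up. The antibody sees Rbfox1 whether it comes from the plasmid or the neuron's own gene, and week-old cortical neurons normally express it, in both nucleus and cytoplasm. That background could be tolerable in a transfected cell, where the strong CAG promoter may drive expression well above the native level. So we need to ask how many scored cells are transfected.

Lipofection of established primary neurons is inefficient, typically reaching a few percent at best. MAP2 marks neurons whether or not they took up DNA, and the scoring makes no use of GFP. Among 100 randomly chosen cells, we would therefore expect roughly one to five carrying the construct, with the rest showing only native Rbfox1.

Now suppose A53 completely changed localisation, or that neither plasmid expressed at all. We would still see nearly the same nuclear and partly cytoplasmic staining in both groups. Secondary-only controls would not warn us, because this is real, specific Rbfox1 staining.

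She therefore cannot conclude anything about A53 from the similarity, which most likely reflects endogenous protein. We should instead score cells positive for both GFP and MAP2, measuring nuclear-to-cytoplasmic ratios at comparable GFP levels, and check that their Rbfox1 signal clearly exceeds that of untransfected neighbours and empty-vector controls. The IRES-driven GFP is a separate protein, so it identifies the cells but does not locate Rbfox1. Cleaner still, we could give both isoforms the same small epitope tag and stain for that.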